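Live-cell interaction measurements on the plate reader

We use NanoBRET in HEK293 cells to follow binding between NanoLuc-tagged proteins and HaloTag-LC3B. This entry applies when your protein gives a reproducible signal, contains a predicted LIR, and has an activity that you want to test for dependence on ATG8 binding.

1. Order two mutants together: alanines at core positions 0 and +3, and a deletion of approximately −1 through +8. Substitution alone can silence the LC3B signal while sparing other paralogs and function. Preserve targeting signals, and perturb the ATG8s instead if the motif lies in a folded domain.

2. Plate wild type and both mutants against all six human ATG8 acceptors. This step matters most, since BRET reports only on the tagged partner.

3. Include no-ligand, HaloTag-only and p62 donor controls to establish bleed-through, bystander signal and acceptor function. Match expression, because donor-to-acceptor ratios affect the reading.

4. Label a construct binding-deficient only when every wild-type signal repeatedly falls close to background. Check localization and turnover, since either can mimic lost binding.

5. Assay both mutants for activity, because the comparison shows whether function follows binding. Keep the substitution if it passes step 4, as it disturbs less.

6. Confirm deletion phenotypes with single-paralog depletions and a test of unrelated activities. The suggested boundaries have little validation and may remove something else.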